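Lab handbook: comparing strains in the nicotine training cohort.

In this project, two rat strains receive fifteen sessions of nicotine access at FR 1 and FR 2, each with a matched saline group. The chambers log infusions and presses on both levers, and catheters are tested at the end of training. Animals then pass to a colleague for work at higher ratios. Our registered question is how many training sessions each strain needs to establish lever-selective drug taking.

When the question is whether rats ever acquire, those with high intake but no lever preference deserve reassessment at higher ratios, where they may discriminate. This project asks how quickly selective responding develops. A delay is the outcome itself, so use the ordinary training classification.

1. Score rolling three-session averages from session three, because single days are noisy.
2. Require active presses to be at least double inactive presses, which shows selectivity.
3. Require infusions above the same strain's concurrent saline limit, because rats also press without drug. Use the upper 95% confidence limit, mean + t × SD/√n, for n controls and n − 1 degrees of freedom.
4. Exclude rats with failed catheters, since their drug delivery is uncertain.
5. Record the first session at which both criteria hold. Censor rats that have not qualified at session fifteen, since deleting them would make their strain look faster.
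6. Compare strains with time-to-event curves and a log-rank test. Leave these scores unchanged by later performance, which falls outside the registered period.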